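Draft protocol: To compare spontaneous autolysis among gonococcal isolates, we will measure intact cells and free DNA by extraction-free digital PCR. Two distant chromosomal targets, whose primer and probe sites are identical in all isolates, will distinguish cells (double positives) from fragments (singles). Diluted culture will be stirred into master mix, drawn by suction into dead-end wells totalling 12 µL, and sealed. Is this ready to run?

Comments: Primer mismatch often spoils comparisons between isolates, but your binding sites are identical. My concern is that an assay for breakage exposes its sample to new chemistry before fixing its position. Damage done in that interval looks just like damage already present. DNA spilled in the master mix would therefore be scored as autolysis, and an isolate that is merely sensitive to the reagents could seem the most autolytic.

Gonococci can lyse in PCR mix, and brisk pipetting cannot be assumed to prevent it. Revise the order so that each cell is already in a well when the reagents arrive:

1. Dilute in fresh Graver-Wade medium, aiming for 0.1 cells per well.
2. Load 2.5 µL of this suspension alone, leaving the wells partly empty.
3. Add 8 µL of cell-free PCR mix, including 5 µL of 2x master mix.
4. Seal at once with oil, and begin cycling with 10 minutes at 95°C.
5. Run each isolate's supernatant (1,000 × g, 15 minutes) too. It should give about as many singles as the whole suspension if handling is leaving cells intact.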